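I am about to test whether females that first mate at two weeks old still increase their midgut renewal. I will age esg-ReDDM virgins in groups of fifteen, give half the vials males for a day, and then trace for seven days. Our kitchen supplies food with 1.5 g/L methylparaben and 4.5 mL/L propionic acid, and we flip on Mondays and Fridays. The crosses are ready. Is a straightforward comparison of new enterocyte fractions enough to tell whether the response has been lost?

It is enough only if your virgins remain unstressed. Even with those preservatives, their food can grow a layer of microbial slime. Your mated females will produce larvae, which probably limit that growth by working the surface. Microbial stress could therefore push up renewal mainly in your controls, and you might blame age for a response that was merely hidden.

1. Before committing the flies, keep spare virgins at fifteen per vial on your usual schedule, at both the ageing and tracing temperatures. Check every day for a glistening or mucous layer.
2. If you find one, ask the kitchen for 3 g/L methylparaben (Nipagin). Give it to both groups from collection onwards, with the same amount of solvent. This advice comes from experience rather than a controlled dose comparison, so make sure that it keeps food clean without reducing survival or egg output. It can also shift the microbiota, so skip it if your vials stay clean and virgin renewal is low.
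3. Flip both groups at least every second day, and more often if the layer persists.
4. Note the condition of each vial as you flip. Write down now that slimy vials will be excluded, and report the losses for each group.
5. Score new enterocytes at day seven, and stain for phospho-histone H3 at set times after mating. Calculate the mated/virgin ratio and its confidence interval from vial means.

Your virgins should retain mostly old enterocytes, since complete replacement takes about a month. If the groups look alike, repeat both with your old routine and the cleaner one side by side. A gap that opens because virgin values drop suggests that husbandry concealed it. If both are low on clean food, confirm mating, revisit the sampling day, and test young females of a responsive strain. Call the response lost only if the baseline is clean and the interval excludes an increase that would matter.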